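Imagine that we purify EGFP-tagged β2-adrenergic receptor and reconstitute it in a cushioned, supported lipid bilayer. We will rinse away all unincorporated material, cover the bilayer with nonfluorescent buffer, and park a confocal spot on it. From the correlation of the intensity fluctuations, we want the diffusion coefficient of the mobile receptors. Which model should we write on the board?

Begin by asking where the light can come from. When this receptor is expressed in a living cell, the focus takes in some cytoplasm along with the membrane. Fluorescent material diffusing there produces a decay near 1 ms that is easily mistaken for blinking, and those curves need an added 3D diffusion term.

Now look at our sample. We have a rinsed bilayer beneath a buffer that emits nothing. Every fluorophore lies in one plane, so a 3D term would have nothing to describe, and its extra parameters would only make the fit less certain.

We therefore write the ordinary expression:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞

N is the apparent particle number, T and τT describe the dark state of EGFP, τD is the lateral diffusion time, and G∞ is the offset. Calibrate the focal radius w, fit the curve, and inspect the weighted residuals as you always would. Then report D = w²/(4·τD) from this model of 2D diffusion and photophysics.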